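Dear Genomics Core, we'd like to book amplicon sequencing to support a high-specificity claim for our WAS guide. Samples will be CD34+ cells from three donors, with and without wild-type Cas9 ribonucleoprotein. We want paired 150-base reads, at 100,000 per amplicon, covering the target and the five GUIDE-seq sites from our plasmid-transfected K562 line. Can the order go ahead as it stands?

Dear colleagues, one thing to consider is that the scope of this order is set entirely by a preliminary test in other cells. In any two-stage search, the second stage inherits the blind spots of the first, and extra sensitivity helps only at the places passed along.

Your first stage relies on tag capture, which can miss low-frequency cutting. It also reflects K562's ranking of sites, which may not hold in CD34+ cells, perhaps because chromatin, repair and delivery aren't alike. We could return five accurate negatives, and your claim could still be wrong.

Although plasmid delivery sounds like the tougher test, its hits can all be unedited in primary cells while loci found only by a homology search carry indels. Nobody can tell from your five sites whether that applies here. Please run COSMID or a similar tool, allowing three mismatches across the 19 PAM-proximal bases, and send us every candidate together with the original five. Budget for dozens of amplicons, and prepare the cells with your intended clinical dose and delivery. We'll sequence the full panel in all six samples, set each site's background from the controls, and check weak signals across donors.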